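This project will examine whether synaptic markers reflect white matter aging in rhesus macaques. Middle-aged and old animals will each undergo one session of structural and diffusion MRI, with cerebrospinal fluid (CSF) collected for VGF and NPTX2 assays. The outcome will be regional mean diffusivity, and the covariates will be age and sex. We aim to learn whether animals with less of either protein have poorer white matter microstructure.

In older humans without dementia, links between these proteins and diffusivity weaken, mostly losing significance, when ventricular volume is included. Anisotropy thresholds and routine covariates miss this dependence. Because it is not established in macaques, we will check for it. We will regress ventricular volume on intracranial volume, then fit each model with and without the standardized residual, in the same animals. Shrinkage could reflect either a fluid-related artifact or removal of real degeneration, so we will report both protein coefficients with confidence intervals.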